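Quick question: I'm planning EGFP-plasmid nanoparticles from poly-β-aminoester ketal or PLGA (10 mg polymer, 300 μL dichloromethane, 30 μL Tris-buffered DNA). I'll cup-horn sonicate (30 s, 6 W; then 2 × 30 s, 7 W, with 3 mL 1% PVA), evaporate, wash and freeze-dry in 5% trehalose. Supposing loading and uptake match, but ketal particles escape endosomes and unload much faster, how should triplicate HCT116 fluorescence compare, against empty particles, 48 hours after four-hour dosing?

The ketal particles should give clearly the most EGFP fluorescence. PLGA should be well below them, possibly only just above background, and the empty particles should show only cell and particle autofluorescence. I wouldn't put a fold difference on it in advance.

With loading and uptake matched, the cells take in about the same amount of plasmid, so what counts is how much gets free in the cytoplasm early enough to reach the nucleus. The ketal polymer gets its cargo out of the endosome and releases it quickly. HCT116 cells divide roughly once a day, so that DNA has one or two mitoses in which to enter the nucleus, with time left for EGFP to accumulate. PLGA generally releases over days to weeks, so much of its plasmid will still be inside particles or lysosomes at 48 hours.

I did wonder whether the plasmid would survive the preparation, since sonication can shear DNA and there is a dichloromethane interface. To erase the difference, though, you would have to destroy nearly every expression cassette, or damage the DNA much more in the ketal batch. You're using about 90 seconds of low-power, indirect sonication on buffered DNA, which is mild for a double emulsion. Some supercoiled plasmid will probably be nicked, but open circles still express. Both formulations get the same treatment, and if anything the amine-bearing polymer should protect DNA by binding it. The trehalose also helps during freeze-drying. So you might lose some absolute brightness, but I wouldn't expect the order to change.

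Go ahead as planned, and compare each formulation with its own empty particles. You should see the ketal advantage in both the percentage of positive cells and the mean fluorescence across your triplicates.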